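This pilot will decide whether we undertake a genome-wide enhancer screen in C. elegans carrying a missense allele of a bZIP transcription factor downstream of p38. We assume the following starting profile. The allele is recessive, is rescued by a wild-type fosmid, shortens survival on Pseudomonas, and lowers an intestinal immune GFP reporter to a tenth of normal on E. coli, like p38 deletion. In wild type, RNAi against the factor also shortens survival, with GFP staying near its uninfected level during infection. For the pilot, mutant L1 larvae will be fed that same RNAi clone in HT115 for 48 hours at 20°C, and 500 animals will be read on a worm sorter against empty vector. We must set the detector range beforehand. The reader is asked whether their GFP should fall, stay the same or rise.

My first instinct is that the allele is a partial loss of function, since it is recessive, is rescued and resembles p38 deletion. RNAi would then remove the remaining activity and lower GFP, or do nothing if none remains. But that requires the factor to be needed for basal expression, and the wild-type knockdown doesn't show this. There, GFP stays near its uninfected level, so induction is lost while basal expression survives. The missense protein apparently does something to the reporter that depletion does not.

Could the RNAi simply be too weak to reveal a basal requirement? That is possible, but it shortens survival and blocks induction, and the intestine responds well to feeding RNAi. Could a background mutation explain the dimness? Fosmid rescue argues against that.

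So I consider what changing the amount of this protein would do if it represses its targets until p38 phosphorylates it, and then activates them. Removing it from wild type would take away both activation and repression, leaving intermediate, uninducible expression. Deleting p38 would leave only the repressor and drive GFP very low. A missense protein unable to respond to p38 would do the same. Such an allele can be recessive and rescuable if phosphorylated wild-type protein competes effectively at the promoter. Shortened survival fits too, because both depletion and constant repression prevent induction. In the mutant, then, there should be little activation left to lose and considerable repression to relieve.

I still need the knockdown to show in time. Persistent protein could blunt it, but 48 hours from L1 spans most of larval growth, and newly made GFP can appear without waiting for old GFP to decay. Diet or a small developmental delay could shift the signal, but both arms eat HT115, and I would not expect either to mask a severalfold change.

I predict that GFP will rise, probably severalfold and possibly about tenfold to the uninfected wild-type level. I am roughly 85 to 90% confident of the direction, with the repressor mechanism remaining an inference. I would set the detector to keep the dim empty-vector mutants measurable while leaving about threefold headroom above uninfected wild type.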